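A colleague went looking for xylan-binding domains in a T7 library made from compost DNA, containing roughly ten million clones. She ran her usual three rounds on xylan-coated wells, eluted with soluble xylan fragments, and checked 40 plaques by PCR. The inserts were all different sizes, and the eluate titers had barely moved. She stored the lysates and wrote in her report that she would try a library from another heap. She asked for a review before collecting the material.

The stored lysate deserves more rounds before anyone collects compost. Her result is just what a working selection could look like at this stage. Net enrichment on glycans can be only 10- to 15-fold per round, even with several displayed copies per phage and sugar elution. A clone starting at 10⁻⁷ would now be between one in 10,000 and one in 3,000. The chance of picking it is 1−(1−f)^N, for fraction f and N plaques, which here is about 1% at best.

The rounds required are log(target odds/starting odds)/log(E), where odds are f/(1−f) and E is the gain per round. Reaching 10% takes roughly five or six in total. She should resume from round three, allow for eight, archive each round, and sequence insert sizes that recur. Titer alone cannot settle the matter.

The assumed gain rests on little evidence, so she should also follow a known xylan binder diluted into insertless phage. Longer selection may leave only a few sequences, and each needs a binding test as purified protein.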